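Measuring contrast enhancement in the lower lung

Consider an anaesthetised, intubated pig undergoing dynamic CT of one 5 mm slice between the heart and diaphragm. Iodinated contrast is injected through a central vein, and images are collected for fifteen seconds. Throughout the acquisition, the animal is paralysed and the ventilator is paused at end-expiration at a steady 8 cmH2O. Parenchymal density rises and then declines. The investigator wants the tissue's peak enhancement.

Such curves arise as iodine passes through the imaged lung. During breathing, the tissue itself also shifts: inspiration can bring denser lung from nearer the hila into the plane, masking part of the inspiratory density fall. Evidence for that gradient is mixed across laboratories, so measure it when scanning during ventilation.

Here, paralysis and the ventilator pause keep the same tissue in view, and ordinary subtraction is correct. Outline the parenchyma, exclude large vessels and bronchi, and calculate peak enhancement = peak mean HU − baseline mean HU. No displacement term is needed.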